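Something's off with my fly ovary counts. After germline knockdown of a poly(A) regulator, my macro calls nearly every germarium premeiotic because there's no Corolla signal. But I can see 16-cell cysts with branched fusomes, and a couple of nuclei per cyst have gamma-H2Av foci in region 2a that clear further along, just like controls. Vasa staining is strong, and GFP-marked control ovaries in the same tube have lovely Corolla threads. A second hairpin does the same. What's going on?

Your cysts are almost certainly entering meiosis, and the macro is mistaking missing Corolla for a premeiotic state. Gamma-H2Av appearing in a couple of nuclei in region 2a and then clearing is good evidence of programmed breaks and repair. The same-tube controls and second hairpin make staining failure and off-target effects unlikely.

I'd consider three explanations, in this order:

1. Corolla, or a partner, is underproduced. A poly(A) regulator could affect the translation or stability of corolla, c(3)G or cona mRNA. These proteins depend on each other for assembly, so losing any one can remove Corolla threads.
2. The proteins are made but cannot load, perhaps because the axis is defective. Diffuse protein is easy to miss at settings chosen for bright threads.
3. Assembly is late or brief. Look through raw slices from region 2a into the early egg chambers for puncta or short stretches below the macro's threshold.

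The quickest test is to stain for C(3)G and Corolla alongside Orb, keeping your same-tube controls. C(3)G threads would mean Corolla is probably present but poorly detected. Diffuse signal or aggregates favour a loading defect, which you can follow up with C(2)M or SMC1 staining. If both are absent, use corolla and c(3)G smFISH to see whether the transcripts remain.

Retained mRNA would justify a blot and a poly(A) tail assay. Use ovaries from newly eclosed females, since late egg chambers swamp the germarial contribution. A tagged Corolla transgene with unrelated UTRs is a useful rescue test if its mRNA looks like the target.

For the counts, identify 16-cell cysts by fusome, score entry by region 2a gamma-H2Av, and report Corolla separately as a synapsis readout. Check the revised macro against blinded hand scores. Count foci per nucleus too, because c(3)G mutants make fewer breaks in oocytes, so normal numbers would be informative. If you need proof that the breaks are meiotic, they should disappear in a mei-W68 mutant background.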